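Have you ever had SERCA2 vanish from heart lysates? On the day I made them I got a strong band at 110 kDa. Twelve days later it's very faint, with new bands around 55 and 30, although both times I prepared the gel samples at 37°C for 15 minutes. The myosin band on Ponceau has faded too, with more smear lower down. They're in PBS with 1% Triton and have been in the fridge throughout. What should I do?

This looks like proteolysis during storage. Losing the 110 kDa band while gaining smaller ones is the classic pattern, and the fading myosin shows that other proteins are being digested too. Triton releases lysosomal proteases, which keep working in the fridge. Microbial growth could be contributing, especially if the tubes are cloudy, but the remedy is the same.

These lysates can't be rescued for quantification, so I'd start again from frozen tissue:

1. Pulverise 20 to 30 mg under liquid nitrogen and homogenise in 10 to 20 volumes of ice-cold buffer. Your PBS and Triton extracted SERCA2 well, so keep it, but add fresh protease inhibitor cocktail, 1 mM PMSF and 2 to 5 mM EDTA or EGTA to inhibit calpains. Add phosphatase inhibitors if you'll also blot for phosphorylated phospholamban.
2. Leave on ice for 20 to 30 minutes, spin at about 12,000 g for 10 minutes at 4°C, and take a little supernatant for a BCA assay.
3. Put some into reducing sample buffer that day, keeping your 15 minutes at 37°C, since boiling can aggregate SERCA2.
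4. Snap-freeze both the gel samples and the remaining lysate in single-use aliquots and store at -80°C.
5. Run 5 to 10 µg of the new prep beside the old one. A strong 110 kDa band with restored myosin and few fragments will confirm the diagnosis.

If fresh lysate also shows fragments, homogenise the frozen powder directly in buffer containing 2 to 4% SDS, which stops most proteases quickly. Fragments that persist even then suggest the tissue thawed or was slow to be frozen.

If there's no tissue left, look for frozen gel samples from the first day, as those may well be intact. Otherwise, rely on your original blot. Don't try to correct the faint bands with a loading control or add up the fragments, because proteins degrade at different rates and your antibody only sees pieces that retain its epitope.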